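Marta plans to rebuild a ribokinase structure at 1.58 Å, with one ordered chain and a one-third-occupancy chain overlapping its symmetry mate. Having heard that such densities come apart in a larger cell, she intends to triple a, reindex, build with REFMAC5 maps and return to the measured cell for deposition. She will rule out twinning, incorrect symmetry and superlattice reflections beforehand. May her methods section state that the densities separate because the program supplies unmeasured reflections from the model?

Yes, she can state that outright. In the measured cell, the partial chain has about a third of the normal density, lying on top of its mate's. A clash-free tripled model puts those alternatives at different sites. After reindexing as (3h, k, l), only a third of the reflections have measurements, and REFMAC5 fills the rest with calculated values. Those terms produce the separation.

To trigger the filling, she must generate free-R flags for all reflections, including unmeasured ones, while retaining her existing assignments. Her model should hold three translated ordered chains and one overlapping chain, all fully occupied.

She should also write that the separation contributes no experimental information. Building may well be easier, but a handsome fit partly reflects her own coordinates, so geometry and rotamers need extensive validation. The difference map will retain the original repeat, leaving chemistry and contacts to decide which copy owns a peak.

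She should keep the sentence, collapse the model with the partial chain and its solvent at 0.33, and base her claims on refinement against the original data.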